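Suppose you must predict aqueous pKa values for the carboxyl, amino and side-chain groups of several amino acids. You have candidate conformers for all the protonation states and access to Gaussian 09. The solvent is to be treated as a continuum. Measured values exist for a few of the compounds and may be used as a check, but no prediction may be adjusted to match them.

**1. Which step matters most, and why?**

Calculate the final energies with D-PCM and explicit escaped-charge compensation. Some electron density lies beyond the solute cavity, particularly in anions and zwitterions, and PCM variants deal with it differently. The familiar IEF-PCM, with UAKS cavities scaled by 1.2, can overshoot pKa by around two units. Compensated D-PCM typically trims the root-mean-square error by half a unit to a unit, apparently by removing upward bias. Uncompensated D-PCM loses that gain.

**2. How do you get from conformers to a pKa?**

Optimize the lowest conformer of each state in solution, for instance with IEF-PCM/6-31+G*, and obtain thermal corrections at that level. Then run single points with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, supplying `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` as additional PCM input. Verify that the output reports compensation along with cavitation, dispersion and repulsion terms, and add the thermal corrections. Leave the cavity and basis alone, since UAKS radii are empirical and larger basis sets tend to push predictions up.

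Treat water and hydronium in exactly the same way, because experimental solvation energies may spoil error cancellation. For HA + H2O → A⁻ + H3O⁺, pKa = ΔG/1.364 − 1.74, where ΔG is in kcal/mol at 298 K and every species is at 1 M.

**3. How far can you trust the answer?**

First calculate water autoionization, using pKw = ΔG/1.364 − 3.48. A correct setup should give about 15–16, although experiment gives 14. Next, inspect signed errors by group for the known compounds to distinguish offset from scatter. Allow roughly one unit for backbone carboxyls, two for amino groups and three for side chains, with arginine and tyrosine side chains often several units high. Support for these settings comes only from the compound family used to choose them. If fitting an offset were allowed, IEF-PCM or CPCM could do as well or better.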